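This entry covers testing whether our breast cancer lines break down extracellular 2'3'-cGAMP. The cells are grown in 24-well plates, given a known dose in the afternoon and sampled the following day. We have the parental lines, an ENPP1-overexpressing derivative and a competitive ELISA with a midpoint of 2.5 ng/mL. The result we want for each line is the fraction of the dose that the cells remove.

Run the assay in 10% charcoal-stripped FBS, and plan for most of the cGAMP to remain unless the cells supply active ENPP1. Although stripping is aimed at small lipophilic molecules, the resulting serum can also lack the hydrolyzing activity that makes ordinary FBS destroy cGAMP.

1. Wash the monolayers and add stripped-serum medium. Leftover growth medium contains soluble ENPP1, whose effect would be blamed on the cells.
2. Set up medium-only wells and wells of the overexpressing derivative. The former test the serum, and the latter show that degradation can be detected. The evidence for stability rests on one commercial product, so every new lot needs this check.
3. Add an ENPP1 inhibitor only to wells meant to test it, 30 minutes before dosing. Using it everywhere as a preservative would hide the activity you want to measure.
4. Add cGAMP to 100 ng/mL, about 150 nM. Sample immediately to establish the baseline, and again after about 20 hours.
5. Divide the expected concentration by the curve midpoint to choose a dilution. Here, 100 divided by 2.5 gives 1:40. Use this for time zero and for overnight samples from medium-only, ENPP1-negative and fully inhibited wells. Assuming that the serum has consumed the dose can leave these samples tenfold or more too concentrated.
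6. For ENPP1-positive or untested lines, also load 1:4 and neat samples, because their concentrations may really be low.
7. Calculate recovery as final concentration divided by initial concentration. Report cell-dependent loss as 1 − (recovery with cells / recovery in medium alone), which corrects for background loss.
8. Review the controls before accepting the result. Medium-only recovery should be nearly complete, and a low value casts doubt on the serum lot. Attribute cell-dependent loss to ENPP1 once you have excluded serum carryover and seen an inhibitor restore recovery.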